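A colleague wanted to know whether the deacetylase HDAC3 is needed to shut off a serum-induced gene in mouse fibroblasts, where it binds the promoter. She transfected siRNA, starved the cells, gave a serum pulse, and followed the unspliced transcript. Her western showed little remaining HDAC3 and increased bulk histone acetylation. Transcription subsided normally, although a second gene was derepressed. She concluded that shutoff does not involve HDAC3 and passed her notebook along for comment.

The conclusion goes beyond the data, because nothing here shows that HDAC3 left this promoter. One site can be served by a small surviving pool, even as acetylation climbs across the genome. The second gene does not close the gap, since different outcomes can need different amounts of enzyme. For now, the notebook should say that shutoff was unchanged at the depletion achieved and that the requirement is undecided.

The most useful next experiment follows the enzyme and its mark at the promoter until shutoff is complete.

She should first map HDAC3 binding in cells given non-targeting siRNA under identical conditions, and choose times from that curve. She should then collect both groups before serum, at the end of the pulse, and at several points through and after the decline. Late points matter because scarce enzyme may accumulate slowly. Each harvest should provide chromatin, protein, and RNA.

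Next comes ChIP for HDAC3 and a mark that tracks its activity in her controls, such as H3K9ac, alongside total H3 and IgG. Both groups need the same antibodies, with primers for the promoter and a distant locus.

After converting to percent input and subtracting IgG, she should divide knockdown HDAC3 by control HDAC3 at every time when the control stands clearly above background. This gives residual occupancy. She should also normalize acetylation to H3, use unstimulated cells to recognize recruitment, and confirm similar initial induction in both groups.

If HDAC3 stays near background, acetylation stays raised, and the gene still turns off, her conclusion is supported. If HDAC3 builds up and acetylation drops, the enzyme is probably still working there. She would then need a knockout, degron, or catalytic inhibitor, followed by the same promoter checks.

The direct evidence for this concern is narrow, coming from an engineered DNA break, and it supplies no threshold for promoters. Her own ChIP will have to show how much remains.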